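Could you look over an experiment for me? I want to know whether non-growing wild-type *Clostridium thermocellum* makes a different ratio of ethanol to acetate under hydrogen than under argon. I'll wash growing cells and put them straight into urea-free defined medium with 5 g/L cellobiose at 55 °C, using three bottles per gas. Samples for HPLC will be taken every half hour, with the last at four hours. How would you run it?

Leaving out urea causes trouble when cells have to keep working beyond a day. Under your conditions, nitrogen-starved cells ferment at first, then slow and stop after about 24 hours with around half the sugar unused. For an experiment that long, I would recommend stopping growth by restricting sulfur. Your last sample comes at four hours, and the cells go directly from growth into the assay, so you will finish well before the stall.

Wash the cells anaerobically in urea-free medium, and divide one suspension among prewarmed bottles so that both gases get the same starting material. Keep cysteine and sulfate at their normal levels, and match the headspace volumes and pressures. Include a complete-medium control to show that the cells can grow, and a sugar-free control to reveal products from carryover or reserves.

Follow OD600 to confirm the arrest. Measure glucose along with cellobiose and the products, and calculate any yields from moles of cellobiose consumed minus half the moles of glucose released. Then compare the ethanol-to-acetate ratios. Go ahead with your urea-free medium.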